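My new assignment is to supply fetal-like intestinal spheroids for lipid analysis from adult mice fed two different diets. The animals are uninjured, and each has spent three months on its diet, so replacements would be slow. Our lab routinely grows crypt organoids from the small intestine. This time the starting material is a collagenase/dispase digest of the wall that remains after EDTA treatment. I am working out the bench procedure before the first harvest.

My habit would be to stir the pellet into Matrigel, but with this material I should expect only about a third of mice to yield, and I could wrongly blame diet. What matters most is letting the cells attach on top of set gel before covering them. Putting an underlay beneath cells suspended in gel would not achieve that. These are my starting volumes for 24-well plates.

1. I'll set 150–200 µL Matrigel per well at 37°C.
2. I'll wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum, spinning each time at 300 × g for five minutes at room temperature.
3. I'll resuspend in liquid EGF/Noggin/R-spondin (ENR) medium and spread 250 µL over each gel.
4. I'll leave the plate for one hour at 37°C in 5% CO2. This is the step I must protect.
5. I'll gently remove the liquid and unattached material, add 100–150 µL Matrigel, and let it set.
6. I'll add 500 µL ENR with 10 µM Y-27632.
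7. After 48 hours I'll switch to basal medium and feed every other day, since spheroids left in ENR darken and shrink.
8. I'll look for cysts around day six and passage them while expanded but clear, using ordinary domes every four to six days thereafter.

Before extracting lipids, I'll confirm growth without mesenchyme or added growth factors, because ordinary organoids also turn cystic near mesenchyme. I'll judge purity by microscopy and epithelial markers, since the spheroids themselves express some mesenchymal genes.

Most or all mice should yield, but this rests on one laboratory's experience, and the idea that spreading mimics injury is unproven. I'll first split digests from a few spare animals between this format and domes, which will also show how many wells I need. If an animal fails, I'll examine attachment before requesting more.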